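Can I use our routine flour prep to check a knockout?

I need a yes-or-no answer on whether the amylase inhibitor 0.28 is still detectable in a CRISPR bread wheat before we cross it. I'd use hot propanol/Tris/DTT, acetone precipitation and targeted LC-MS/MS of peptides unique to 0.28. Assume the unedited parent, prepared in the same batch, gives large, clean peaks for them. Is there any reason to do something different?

Most people would reach for the routine prep, and here they'd be right. It becomes a concern when you quantify summed amylase/trypsin inhibitors, or 0.19, 0.53 and WASI, which read higher with ammonium bicarbonate in some wheat flours. You would then compare the two yourself, as reports from different labs don't agree. You only need presence or absence of 0.28, which reads similarly either way, and your parent's peaks show that you can detect it. Use your usual prep for both flours.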